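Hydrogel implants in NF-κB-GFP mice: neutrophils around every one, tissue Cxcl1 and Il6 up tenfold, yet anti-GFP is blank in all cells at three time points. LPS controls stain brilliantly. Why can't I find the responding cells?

My best bet is that the response is too weak for the reporter. A mild sterile stimulus can inflame tissue yet leave anti-GFP blank, so your staining rules out no cell type. The LPS controls show that the reporter and stain work, but only for a strong stimulus.

1. Sensitivity needs checking in your line and tissue. Tenfold above a low baseline can be tiny beside LPS. Titrate LPS down to a similar Cxcl1 induction, and try tyramide amplification.

2. Activation may precede your first harvest. Resident cells can respond within hours, and neutrophils outlast that pulse. Try 3, 6 and 24 hours, though this is less likely if transcripts were high in the GFP-negative samples.

3. The responding layer may leave with the implant during dissection or processing. Check that the interface survives on your slides, and cryosection gel and tissue together.

4. The transcripts may rise with little NF-κB activity, through AP-1, C/EBP or mRNA stabilisation.

To find the responders, sort macrophages, neutrophils and stromal cells at the transcript peak, and run Cxcl1, Il6 and Nfkbia qPCR against matching sham populations. Reproducible induction counts regardless of GFP. RNAscope for Cxcl1 and Il6 on your existing blocks, with Pdgfra and Adgre1 for fibroblasts and macrophages, should also locate the producers.

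To check the reporter, run GFP qPCR on your existing cDNA, alongside sham and LPS samples. Raised GFP mRNA points to staining sensitivity or lost cells, while flat GFP with high Cxcl1 suggests the reporter isn't capturing this response.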